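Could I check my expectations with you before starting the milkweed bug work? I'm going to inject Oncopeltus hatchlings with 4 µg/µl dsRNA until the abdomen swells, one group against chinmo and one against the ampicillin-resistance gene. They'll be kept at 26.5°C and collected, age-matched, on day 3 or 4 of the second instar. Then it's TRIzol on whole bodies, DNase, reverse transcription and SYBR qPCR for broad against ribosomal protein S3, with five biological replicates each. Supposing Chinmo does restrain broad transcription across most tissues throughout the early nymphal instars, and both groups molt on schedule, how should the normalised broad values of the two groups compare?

Let's follow a hatchling from the needle onward. The dsRNA spreads through its haemolymph and enters cells, chinmo transcripts fall over roughly a day or two, and existing protein turns over. By collection, about a week has passed, with one molt and some growth. Could Chinmo have recovered? We would need silencing to fade early enough for both the protein to return and the extra broad RNA to decay. That is unlikely, because Oncopeltus has strong systemic RNAi that commonly persists across molts, and a few-fold dilution of this generous dose should leave plenty.

Our nymph also experiences hormonal changes as its next molt approaches, and broad varies with them. A shift in stage could distort the comparison, but we have age-matched animals molting on schedule. Grinding the whole body would hide a response confined to a small tissue, but we are supposing repression across most tissues. Its cells should therefore still be derepressed when TRIzol stops everything.

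So we expect broad normalised to ribosomal protein S3 to be higher in the chinmo group than in the ampicillin-resistance controls, giving a smaller ΔCt and a relative expression above one. We can't predict the fold increase from these facts.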